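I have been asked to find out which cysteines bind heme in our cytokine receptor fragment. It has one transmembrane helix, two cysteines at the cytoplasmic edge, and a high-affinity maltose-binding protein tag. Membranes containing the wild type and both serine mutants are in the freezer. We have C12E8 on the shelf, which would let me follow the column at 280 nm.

That convenience shouldn't decide this. Detergent can displace a cysteine while heme stays bound, making my wild type resemble its mutants. I'll start with fresh Triton X-100, using 1% to solubilize and 0.1% thereafter, and assay protein separately. Alongside it, I'll prepare wild type in dodecyl maltoside, at 2% and then 0.2%. If only one shows the two-thiolate peaks near 370 and 450 nm, I'll purify all three constructs in that detergent and report both conditions. The precedent is slim, so I need this comparison before trusting Triton either.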